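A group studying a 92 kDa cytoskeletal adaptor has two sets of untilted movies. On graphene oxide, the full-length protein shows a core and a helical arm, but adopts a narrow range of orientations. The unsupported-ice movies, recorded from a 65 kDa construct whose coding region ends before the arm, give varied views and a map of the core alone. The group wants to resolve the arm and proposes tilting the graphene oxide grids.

Start from what each image contains. A particle image is a noisy projection of one molecule, so averaged arm density scales roughly with f, the fraction of molecules carrying an ordered arm.

When full-length protein is frozen and most copies are damaged, probably at the air–water interface, f is small but can exceed zero. The arm fades from the map although intact particles remain. Removing the dominant partial classes and repeating 2D classification with more classes can then uncover them.

Here the unsupported construct never had an arm, so f is exactly zero. No sorting can recover arm views from those movies. They must come from the full-length sample, and the group's proposal is reasonable.

Molecules lying on one face have random rotations within the support plane. Tilting by an angle θ therefore spreads one viewing direction into a cone of half-angle θ. It also lengthens the path through the ice by 1/cos θ, which costs signal. Because success with small proteins varies, collect a trial at 30–35°, and continue only if new views show secondary structure and the map improves.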